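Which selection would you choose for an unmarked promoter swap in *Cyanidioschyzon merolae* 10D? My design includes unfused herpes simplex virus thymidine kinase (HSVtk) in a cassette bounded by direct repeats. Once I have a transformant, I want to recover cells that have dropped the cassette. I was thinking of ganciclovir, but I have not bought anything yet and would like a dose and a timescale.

Use 20 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) for three weeks, which is workable in 10D with unfused HSVtk, though it isn't known to beat ganciclovir. Ganciclovir only slightly slows the related *Cyanidiococcus yangmingshanensis* Ha1 carrying a CAT–HSVtk fusion. Should your alga behave likewise, cassette-bearing cells would keep growing. If you prefer ganciclovir, first give wild type and your transformant seven days with no drug, ganciclovir up to 2 mg/mL, or 5-FdU doses including 10 and 20 µg/mL. Adopt ganciclovir if it kills only the transformant. Otherwise, follow the 5-FdU recipe, and confirm your clones by PCR either way.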